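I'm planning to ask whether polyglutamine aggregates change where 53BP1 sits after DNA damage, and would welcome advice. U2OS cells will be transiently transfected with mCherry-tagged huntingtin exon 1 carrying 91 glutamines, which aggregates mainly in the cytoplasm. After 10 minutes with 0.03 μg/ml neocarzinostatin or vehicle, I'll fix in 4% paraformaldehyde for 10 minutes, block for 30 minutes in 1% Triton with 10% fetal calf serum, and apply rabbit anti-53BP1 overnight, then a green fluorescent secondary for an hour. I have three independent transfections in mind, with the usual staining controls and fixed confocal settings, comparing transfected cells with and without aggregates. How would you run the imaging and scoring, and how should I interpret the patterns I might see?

53BP1 is normally diffuse in the nucleus, with a few large bodies in some undamaged cells, and gathers at double-strand breaks within minutes. At ten minutes, expect small, early foci. Recruitment depends on histone ubiquitination, so inclusions that tie up ubiquitin could weaken it without ever contacting 53BP1.

Could the antibody simply stick to aggregated polyglutamine? To distort focus counts, that signal would have to fall within the nucleus. Your inclusions are mainly cytoplasmic and marked by mCherry, so confocal sections and a nuclear mask keep them out of the measurement. Only a claim that inclusions themselves contain 53BP1 would need confirmation, by knockdown or tagged 53BP1.

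If both groups gain similar numbers of foci over vehicle, early recruitment is intact. Fewer induced foci in aggregate-bearing cells with normal nuclear intensity indicates impaired or delayed recruitment, which one time point cannot separate. Fewer foci with dimmer nuclei suggests less available 53BP1. Extra foci in vehicle-treated cells with aggregates suggests pre-existing damage.

Add a DNA counterstain, choose fields without viewing green, and collect sequential, unsaturated z-stacks through whole nuclei. Aim for roughly 50 cells per group, treatment and transfection, with comparable expression where possible, excluding dying cells and those with nuclear inclusions. Score coded images at one threshold for focus number, focus intensity and total nuclear signal. Your main result is the drug-induced increase in foci per nucleus, with versus without aggregates, across the three transfections.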